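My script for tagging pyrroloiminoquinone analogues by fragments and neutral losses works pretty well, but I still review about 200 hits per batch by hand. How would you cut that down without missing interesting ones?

I'd group the hits and rank them by novelty, so that you review each compound once. Tightening the tagging rules would also shorten the list, but it tends to remove the unusual analogues you want.

First, collapse isotopes, adducts and in-source fragments using expected mass differences, apexes within about 0.05 minutes and peak shape correlations above 0.9. Ion identity networking in MZmine handles much of this. Watch brominated compounds, whose isotopologues can each trigger MS/MS and become separate hits. Then have the script remember your decisions, including rejections. A hit matching a reviewed feature within 5 ppm and 0.2 minutes, with a cosine above about 0.9, can inherit its label. The same spectrum at a new retention time should stay in the queue as a possible isomer. If your batches contain similar sponges, this will probably be the biggest saving.

Cluster what remains by modified cosine, starting around 0.7, and inspect the best spectrum in each cluster alongside a list of the other members' formulas. Score confidence and novelty separately. Core fragments should count heavily toward confidence, while common losses such as ammonia, CO and HCN should count for little. Even unmethylated pyrroloiminoquinones can lose CH3 and CH4, so base any N-methyl tag on a CH2 shift in both the precursor and core fragments. Novelty should rise with an unreported formula, a new halogen or sulfur pattern, an unexplained mass shift or restriction to one specimen or active fraction.

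Always review the novel hits with good spectra, including singletons and doubly charged ions, which may be dimers. Send weak or mixed spectra to an inclusion list for reacquisition, since staring at them rarely settles anything. It's also worth pulling in untagged network neighbors of confident hits, because a modified core can shift all your diagnostic fragments.

Before switching over, replay two or three reviewed batches in date order and choose a cutoff that retains everything you found interesting. Then check about 15 randomly chosen skipped hits per batch. If a good one turns up, loosen the rule that hid it and rerun the older batches.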